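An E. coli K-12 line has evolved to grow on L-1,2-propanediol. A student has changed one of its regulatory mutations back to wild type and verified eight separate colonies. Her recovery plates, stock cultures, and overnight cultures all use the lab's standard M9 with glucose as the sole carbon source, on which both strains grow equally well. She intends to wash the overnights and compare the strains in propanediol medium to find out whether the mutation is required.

**1. Does she need a different overnight medium?**

No. An overnight culture can distort this kind of test when it contains the test substrate along with something that rescues growth. A revertant that picks up a compensating mutation can then exploit the substrate, multiply ahead of the others, and enter the assay in large numbers. The risk is greatest when many mutations can restore the trait. Here, every medium since the edit has contained only glucose as its carbon source. There has been no propanediol to reward such a mutant, so she should go ahead with her normal overnights.

**2. How should she carry out the measurement?**

She grows each of the eight colonies in its own tube of glucose M9 and prepares the evolved parent the same way. She washes the cells three times in carbon-free M9, spinning at 6,000 × g for three minutes, so that leftover glucose cannot support growth. She then inoculates propanediol medium at OD600 0.01 and sets up glucose wells to show that the washed cells are alive. She follows the cultures for at least five days, or longer if the parent is slow, and plots each one separately.

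**3. How should she interpret the curves?**

She can read them in the ordinary way. If the parent grows consistently on propanediol and the revertants grow only in the glucose wells, the result supports a requirement for the mutation in this background. If all the revertants grow alike and carry no new mutations, it is probably dispensable. A new mutant can still arise during the assay itself, and an isolated late riser would suggest one. For any growing revertant, she should sequence the whole restored locus and, if that is unchanged, retest isolates and sequence their genomes. That routine check requires no change to how she grows her inoculum.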